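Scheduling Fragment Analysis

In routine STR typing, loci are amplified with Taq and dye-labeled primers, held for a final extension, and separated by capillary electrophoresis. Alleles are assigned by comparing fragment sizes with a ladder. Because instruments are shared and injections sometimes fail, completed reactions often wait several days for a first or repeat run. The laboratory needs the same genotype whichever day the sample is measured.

Stop the reaction as soon as cycling ends. Take an aliquot for immediate sizing, then freeze the rest at −20°C, dilute it with three volumes of formamide, or bring it to about 3 mM EDTA. The chelator must bind the available magnesium, and 1 mM is too little. Expect protection for about a week, and verify longer storage yourself.

Refrigeration is inadequate because the A-tailed allele, N, can accept a second untemplated base from residual Taq. At susceptible loci, N+1 may reach a fifth to a third of the height of N in under a week at 4°C. At room temperature it can replace N within days and be mistaken for an off-ladder allele.

Conditions that encourage adenylation can also encourage this overshoot. Use the least polymerase and final extension that eliminate N−1. Examine the unlabeled primer as well, since an added tail or a 5′ G or A raises the risk.

The evidence covers few assays, and some formulations are unaffected. Check yours by storing treated and untreated portions and comparing both with the initial trace.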